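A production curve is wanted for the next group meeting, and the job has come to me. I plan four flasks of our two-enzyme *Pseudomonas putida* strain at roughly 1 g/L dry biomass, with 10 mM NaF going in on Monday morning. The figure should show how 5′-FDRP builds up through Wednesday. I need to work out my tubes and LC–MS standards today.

A curve drawn from cell extracts would hug the baseline, because this strain's 5′-FDRP sits mostly in the broth. At my biomass, even that pool should be submicromolar, which sets the range for my standards.

I will pull 2 mL from each flask just before dosing, two hours later, and on Tuesday and Wednesday mornings. Each sample gets centrifuged and yields three vials: supernatant, one pellet wash, and pellet extract. I will correct for spike recovery and plot each as an amount per milliliter of culture.

Charge only holds a molecule behind a sound membrane, and by Tuesday fluoride will have damaged these membranes, however respectable the optical density looks. If, as I think likely, some product spills from damaged or dead cells, I cannot call the curve a secretion rate. If intact cells export some too, that portion will land in the same vial.

I will make the supernatant the main trace, label it "extracellular 5′-FDRP," and draw the wash and pellet traces alongside it.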